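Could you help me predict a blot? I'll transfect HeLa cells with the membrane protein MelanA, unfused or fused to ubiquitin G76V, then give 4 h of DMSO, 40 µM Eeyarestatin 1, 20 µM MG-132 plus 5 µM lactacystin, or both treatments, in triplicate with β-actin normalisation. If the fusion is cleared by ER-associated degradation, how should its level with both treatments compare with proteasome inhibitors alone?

ER-associated degradation works in sequence: a membrane protein is ubiquitinated, extracted by the p97/VCP ATPase and then destroyed by the proteasome. Eeyarestatin 1 interferes with p97-associated processing, while MG-132 and lactacystin block the final step. Once that final step is well blocked, an upstream inhibitor has little additional protein to rescue.

I'd therefore expect about the same amount of fusion with both treatments as with proteasome inhibitors alone, with both clearly above DMSO. Eeyarestatin alone should also raise it, though perhaps less. Unfused MelanA should respond more weakly throughout. A small difference between the two conditions wouldn't mean much, since inhibition can be incomplete and Eeyarestatin can also reduce protein entry into the ER.

Could Eeyarestatin stabilise the fusion without membrane extraction being involved? It could, because p97 also helps unfold soluble ubiquitin fusions for the proteasome. For that to produce a substantial extra increase, though, the drug would have to block a disposal route that the proteasome inhibitors leave open. Whether it acts on extraction, unfolding or the proteasome itself, it is acting on the route you have already shut, so the prediction is unchanged. For the same reason, matching bands would be consistent with ER-associated degradation without specifically demonstrating extraction.

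After β-actin normalisation, look for a ratio of combined treatment to proteasome inhibitors alone close to one across your triplicates.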